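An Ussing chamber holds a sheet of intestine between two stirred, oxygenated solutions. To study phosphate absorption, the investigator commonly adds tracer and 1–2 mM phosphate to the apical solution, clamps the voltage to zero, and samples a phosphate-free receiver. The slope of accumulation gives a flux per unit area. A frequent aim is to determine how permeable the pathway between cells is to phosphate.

Two routes contribute to this absorptive flux: Jab = Vmax·C/(Km + C) + P·C, where C is donor concentration and P is passive permeability. Far above Km, the carrier term levels off at Vmax, but it need not be small beside P·C. Even a weakly expressed transporter can therefore make Jab/C a serious overestimate of P, however linear the time course.

The deciding test is directional. In matched tissue, supply the same phosphate concentration and tracer basolaterally, with none apically, to obtain Jba. Passive fluxes should agree. When Jab is greater, Jab − Jba approximates Vmax and Jba/C approximates P, provided secretion and edge leakage are minor. A one-way measurement supports only an apparent total permeability.

To make diffusion supply at least 90% of flux, raise C to roughly 9·Vmax/P or more, and verify symmetry with a confidence interval on Jab/Jba. About 70 mM at pH 6 is a starting point, though it does not represent the living gut. The crossover is poorly established and should be determined for each preparation.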